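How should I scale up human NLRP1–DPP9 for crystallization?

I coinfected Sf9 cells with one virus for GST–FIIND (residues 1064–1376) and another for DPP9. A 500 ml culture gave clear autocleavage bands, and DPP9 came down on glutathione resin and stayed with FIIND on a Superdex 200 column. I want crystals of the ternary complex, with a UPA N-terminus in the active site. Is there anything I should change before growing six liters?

Add a third virus that expresses SUMO–UPA. Join SUMO directly to residue 1213, so the cells' own SUMO proteases uncover the native N-terminus.

Your target contains a whole FIIND plus a second, free UPA. The cleavage bands separate on a denaturing gel, but in solution ZU5 and UPA stay tightly paired and release too little UPA. You probably have the binary FIIND–DPP9 complex. With a Kd of about 2–4 µM, it looks convincing on resin and a preparative column, then dissociates during SEC–MALS to leave DPP9 dimer.

Use M1184V FIIND if you can, because it stays almost entirely monomeric. Capture through GST, cut off the tag, and run gel filtration, discarding the void and oligomers. Reinject the complex at 0.5–1 mg/ml for SEC–MALS and fit each part of the expected double peak separately. A leading mass of 250–265 kDa fits one FIIND and one UPA per dimer, whereas 190–200 kDa means DPP9 alone.

Results vary between labs, so run your present preparation alongside and confirm that the heavier species needs added UPA before scaling up.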